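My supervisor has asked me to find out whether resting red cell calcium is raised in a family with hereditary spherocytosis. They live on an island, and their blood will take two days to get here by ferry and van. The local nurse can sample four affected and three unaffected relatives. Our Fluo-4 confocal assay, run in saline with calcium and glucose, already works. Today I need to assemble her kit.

Above all, I will pack citrate-phosphate-dextrose-adenine (CPDA) tubes and a 4°C shipper, with instructions to fill fully, chill immediately and avoid freezing. Unchilled heparin sounds gentler, but two days of warm starvation would leave even healthy cells leaky and bright. Arriving fed and intact seems to count for more than having normal calcium around them en route.

Not every lab finds this, so I will rehearse with nearby patient and control blood, reading it fresh and daily for three days. Each reading divided by its fresh value must shift far less than my expected family difference.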